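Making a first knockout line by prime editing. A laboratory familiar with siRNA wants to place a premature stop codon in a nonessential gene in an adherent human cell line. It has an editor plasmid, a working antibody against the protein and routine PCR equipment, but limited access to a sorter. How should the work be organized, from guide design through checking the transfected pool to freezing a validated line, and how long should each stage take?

Allow ten to twelve weeks, using limiting dilution instead of sorting.

1. Weeks 1 and 2: design and clone four to six pegRNAs with PRIDICT, targeting an early shared exon, well clear of the start codon.
2. Weeks 3 and 4: transfect editor and guide at 3:1, enrich with a cotransfected puromycin marker, and Sanger sequence after four days. Judge the pool by sequence, since a blot may overstate editing while the editor is still targeting the gene. Below about 10% editing, add a nicking guide or retransfect.
3. Weeks 5 to 7: seed four 96-well plates at 0.5 cells per well, marking single colonies early.
4. Weeks 8 and 9: sequence 50 to 100 clones. Unlike siRNA, this requires every allele to be hit, so re-edit heterozygotes if necessary.
5. Weeks 10 to 12: blot for full-length and truncated protein, test for mycoplasma, and freeze three knockouts plus unedited sibling clones.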